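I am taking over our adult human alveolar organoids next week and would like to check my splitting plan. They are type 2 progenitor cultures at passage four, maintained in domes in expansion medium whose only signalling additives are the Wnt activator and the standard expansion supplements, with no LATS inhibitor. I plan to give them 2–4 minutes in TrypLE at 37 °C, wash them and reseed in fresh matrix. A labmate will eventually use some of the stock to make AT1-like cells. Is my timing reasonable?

Yes, that timing suits these cultures. Slow, damaging dissociation is a concern once alveolar organoids have been treated with a LATS inhibitor to induce AT1 markers. They then become compact, with or without their growth factors, and can take as long as 30 minutes to come apart. At that stage, your labmate will need to monitor the digestion and count the live AGER-positive cells recovered.

Your stock has received no inhibitor, still has its growth factors and remains in the type 2 state. Your labmate's later plans have no bearing on how it digests next week, and extra time in enzyme would only stress the cells.

Collect the organoids, add TrypLE and incubate at 37 °C for 2–4 minutes. Pipette to break them up and take a quick look under the microscope. Quench with cold wash medium, spin at 400 × g for 5 minutes, and resuspend in fresh matrix. Once the domes have set, cover them with expansion medium. Go ahead with the short digestion you planned.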